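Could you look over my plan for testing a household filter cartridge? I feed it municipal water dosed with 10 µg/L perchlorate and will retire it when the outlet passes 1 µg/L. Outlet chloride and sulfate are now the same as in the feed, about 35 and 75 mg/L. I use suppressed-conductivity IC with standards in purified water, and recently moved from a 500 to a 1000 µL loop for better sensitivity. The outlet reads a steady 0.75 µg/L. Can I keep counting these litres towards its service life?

Stop counting for now, because the cartridge has probably passed your endpoint. The major anions reaching the outlet create a large peak, and perchlorate is poorly measured on its tail. Around 1 µg/L, a 1000 µL injection may lose nearly half the response. Your bigger loop makes this worse, and steady readings cannot expose it.

First, make perchlorate-free water with the outlet's anion composition and fortify it at 1 and 10 µg/L. Run these on both loops beside purified-water standards of the same strength. Divide the fortified response by the standard response to obtain recovery. Reports from other laboratories are inconsistent, so rely on this check.

Next, choose the loop that recovers 85–115% at 1 µg/L and still quantifies it. Good recovery at the feed level proves little, since lower concentrations suffer more.

Then divide your earlier readings by the low-level recovery for the loop used. If that is 0.6, your 0.75 becomes 1.25 µg/L. Confirm retained samples around the revised breakthrough point by matrix-matched calibration or mass spectrometry before quoting a service life.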